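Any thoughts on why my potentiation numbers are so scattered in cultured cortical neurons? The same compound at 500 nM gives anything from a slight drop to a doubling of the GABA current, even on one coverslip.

My best bet is that your GABA concentration sits at a different point on each neuron's dose-response curve. A modulator that increases GABA sensitivity can double an EC10 response yet do nothing near saturation. In order of likelihood, I would consider these causes:

1. GABA sensitivity varies between cells. Measure each cell's maximum with a brief 1 mM pulse, allow full recovery, then adjust GABA to give 10 to 20% of that, often around 1 to 3 µM.

2. The neurons express different subunits. If your compound targets the benzodiazepine site, finish each recording with 1 µM diazepam as a reference, and keep culture age consistent.

3. The baseline is drifting, which could explain the slight drops. Include 4 mM MgATP in the pipette, monitor series resistance, leave 60 seconds between applications, and bracket each test with controls.

4. Delivery is uneven. Fix the outlet's distance from the cell and preapply the compound for 30 seconds.

To separate these, record your usual test, diazepam and maximal GABA in about ten cells. Plot potentiation against the control response as a fraction of maximum. A downward trend points to GABA sensitivity, while remaining scatter that tracks diazepam suggests subunit differences. If it stays messy, test defined subtypes in HEK cells.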